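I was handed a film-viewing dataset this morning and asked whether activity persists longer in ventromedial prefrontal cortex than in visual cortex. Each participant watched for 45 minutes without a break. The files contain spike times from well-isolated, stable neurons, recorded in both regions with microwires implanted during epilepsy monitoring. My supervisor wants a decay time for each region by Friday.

These signals come from electrodes. With smoothed BOLD, I would check decay against temporal signal-to-noise ratio, since dropout near the sinuses can mimic long timescales, although reports are mixed. That concern depends on magnetic field gradients disturbing an MRI signal, which plays no part in spike recordings. I can use the ordinary analysis. I will bin the spikes, compute each neuron's autocorrelation, fit A(t) = a·exp(−bt) + c beyond the refractory lags, and compare the regions' median time constants, 1/b, within participants.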